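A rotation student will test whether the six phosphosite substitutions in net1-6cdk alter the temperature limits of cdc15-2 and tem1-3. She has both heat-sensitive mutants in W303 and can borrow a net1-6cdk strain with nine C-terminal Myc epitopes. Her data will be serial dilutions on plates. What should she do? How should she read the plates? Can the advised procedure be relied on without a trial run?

**What should she do?** She should build untagged net1-6cdk at the native W303 locus, sequence it, and cross it to both mutants. Untagged, it suppresses both, while a TEV-9Myc version is briefly reported to worsen cdc15-2. The borrowed strain alone could therefore mislead her about the substitutions.

**How should she read the plates?** She should compare untagged doubles, tagged doubles and singles side by side, all in W303, at temperatures revealing either rescue or worsening. If the versions agree, the tag isn't deciding that interaction. If they differ, the tag or a hidden strain difference could be responsible, so she should add a tagged wild type and independent isolates.

**What can she rely on without a trial?** Scarless replacement by delitto perfetto works, as does growing cultures at 23°C and spotting tenfold dilutions. Her new allele still needs checking for blocked early Cdc14 release. The borrowed strain's behaviour in crosses cannot be assumed, even if it blocks release too. She should adopt the procedure, include that comparison, and base her answer on the untagged allele.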